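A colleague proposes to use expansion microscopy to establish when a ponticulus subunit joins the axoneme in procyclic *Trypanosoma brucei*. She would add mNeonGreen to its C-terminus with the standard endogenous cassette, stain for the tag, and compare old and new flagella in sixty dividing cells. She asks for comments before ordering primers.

Order primers for an N-terminal mNeonGreen fusion as well, keeping the gene's own 3′ untranslated region. C-terminal tagging disrupts the old-flagellum enrichment of ponticulus proteins, and sharper images still show only the fusion. One suspicion is the swapped untranslated region, though I wouldn't bet against the tag getting in the way.

Stain both lines identically and compare new-to-old signal per unit length after subtracting background. I wouldn't swear the N-terminal tag is harmless either. If the lines differ, examine the bridges in untagged cells by electron microscopy before claiming a time.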